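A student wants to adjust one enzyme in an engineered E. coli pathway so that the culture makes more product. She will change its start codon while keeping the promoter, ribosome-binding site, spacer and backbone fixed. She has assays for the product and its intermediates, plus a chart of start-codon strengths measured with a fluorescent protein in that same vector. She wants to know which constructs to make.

**Question 1. Can she choose a strong, a medium and a weak codon from the chart?**

She cannot do so reliably. A codon's strength depends on the gene that follows it, probably through mRNA folding and nearby alternative starts. Values can differ severalfold in either direction, and even canonical starts can trade places. Her series could be out of order, and a codon listed as silent could be the one she needs.

**Question 2. What should she build, and how many colonies should she test?**

She should randomize the start of her own gene. First she reads its opening codons for other in-frame starts that might keep translation going regardless. She then uses primers with N at all three start positions and sequences the pool to confirm an even mix of bases.

The chance of finding an acceptable variant is 1 − (1 − f)^n, where f is the acceptable fraction and n is the colony count. If four of the 64 codons would serve, 47 colonies give about 95%. To tune g genes, she would randomize them together, join them by Golden Gate assembly and prescreen with a cheap signal, because there are 64^g combinations and many may be inactive. With very few assays, she can instead rank the standard start and its nine single-base variants on her gene.

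**Question 3. How does she identify a winner, and what may she conclude?**

She compares product, intermediates and biomass with the parent. A buildup of an intermediate suggests that the next enzyme is limiting. She sequences, rebuilds and retests the best clones, however unusual their codons.

Saying that expression fell requires a protein measurement, because in an operon protein can rise after a standard start is replaced, even with unchanged mRNA. Assigning numbers to codons requires piloting every construct over a wide dilution range, with none presumed negative. Strong expression does not prove initiation at the new codon. The evidence rests on a few genes in E. coli, so her own retest matters.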